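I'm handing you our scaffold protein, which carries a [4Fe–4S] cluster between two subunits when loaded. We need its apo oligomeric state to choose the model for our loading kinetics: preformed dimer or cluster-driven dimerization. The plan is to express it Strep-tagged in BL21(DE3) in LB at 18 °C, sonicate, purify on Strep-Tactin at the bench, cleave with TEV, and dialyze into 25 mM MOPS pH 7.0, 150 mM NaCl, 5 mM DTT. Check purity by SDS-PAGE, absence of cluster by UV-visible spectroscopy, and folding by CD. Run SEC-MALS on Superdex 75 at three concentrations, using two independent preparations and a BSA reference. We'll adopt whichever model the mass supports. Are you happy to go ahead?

The mass will answer the kinetic question only if the protein reaching the detector has an empty cluster site. Any cluster acquired in E. coli will probably decay during aerobic purification, and substantial surviving cluster would absorb visibly. Losing the colour, however, does not establish that the site is vacant.

A site that brings cysteines from two subunits around a cluster is also well suited to binding zinc. Zinc is available from LB and the lysate, and one ion could bridge the same subunits. Nothing listed reliably removes it. Strep-Tactin avoids nickel exposure but does not strip metals, and DTT may compete poorly with a four-thiolate site. Bound zinc has no visible absorbance, adds too little mass for MALS to distinguish, and is compatible with a clean gel and a folded CD spectrum. A tightly bridged dimer could persist at all three concentrations in both preparations, wrongly supporting the preformed model.

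Vacant cysteines could instead form intersubunit disulfides, but 5 mM DTT makes that less likely when the same buffer is used for the column. Tag-driven association is addressed by TEV cleavage. Dilution during chromatography could separate a weak dimer, which the concentration series is designed to reveal, and an elongated shape will not mislead MALS as it would an estimate from elution volume.

Metal-bridged dimerization is the risk that survives. Its presence here is uncertain, but the planned checks would almost certainly miss it. Proceed with two additions. First, treat the protein with a few millimolar EDTA under reducing conditions before dialysis into metal-free buffer. Second, measure zinc and iron in the SEC-MALS material by ICP-MS, looking for roughly less than 0.1 metal per dimer. If that protein remains folded, its mass is a sound basis for choosing the model.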